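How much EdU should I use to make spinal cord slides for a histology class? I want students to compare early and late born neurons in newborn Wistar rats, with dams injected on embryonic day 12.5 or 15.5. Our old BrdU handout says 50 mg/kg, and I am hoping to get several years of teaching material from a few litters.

Prenatal EdU above 25 mg/kg means fewer newborns per litter in Sprague Dawley rats, so your handout's dose could cost you material. In that strain, 25 mg/kg given once on either of your days labels well and barely changes litter size.

Wistars may or may not tolerate it as well. Pilot a single 25 mg/kg injection in two dams, compare live births with untreated Wistar litters, and stain one pup from each. If neurons born that day are pale, troubleshoot the click staining before upping the dose. If numbers and signal hold up, make your class set at 25 mg/kg.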